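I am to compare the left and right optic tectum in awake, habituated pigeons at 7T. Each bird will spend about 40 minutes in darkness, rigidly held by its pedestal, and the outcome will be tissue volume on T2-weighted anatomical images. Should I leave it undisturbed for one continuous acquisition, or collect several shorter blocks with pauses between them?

Motion blur would ordinarily argue for short blocks, but the pedestal holds the head still.

A calm animal left unoccupied in the dark is likely to get sleepy, and that matters whenever the signal depends on its paying attention. In visual BOLD work, pigeons close their eyes and probably yield weaker averages, hence the practice of overnight water restriction and a sip at each light.

My outcome, though, is the size of a structure. Nothing has to be seen or noticed for its boundaries to appear, and a sleeping bird has the same tectum as a watchful one. Pauses would only lengthen the restraint, and thirst would buy nothing. I'll take the continuous acquisition, leave the home-cage water alone, and let the birds sleep if they like.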